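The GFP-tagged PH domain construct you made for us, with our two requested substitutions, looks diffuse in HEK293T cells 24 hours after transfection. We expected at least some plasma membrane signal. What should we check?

The likeliest explanation is that the substitutions weakened lipid binding, especially if either lies in the binding pocket or removes a positive charge nearby. The quickest test is to transfect the wild-type version alongside, with GFP alone and a known membrane probe such as PLCδ1 PH. If wild type gives a rim and the mutant doesn't at similar brightness, the substitutions are responsible.

If both are diffuse, the target lipid may be scarce. Domains that bind PIP3 or PI(3,4)P2, such as Akt PH, are often largely cytosolic in resting cells. Serum starve for about four hours, then image for ten minutes after adding 100 nM insulin. A good PI(4,5)P2 binder should need no stimulation. Many PH domains also bind too weakly to localise alone, in which case a tandem version or a longer fragment is the fallback.

Expression and imaging can hide a real signal too. HEK293T cells make enough protein to swamp the binding sites, so try 100 to 200 ng of plasmid per 35 mm dish and examine dim cells at 12 to 16 hours. Image live, since fixation can reduce the rim, and take a confocal section through the middle of the cell. A line scan against a membrane dye will reveal weak enrichment. Some nuclear signal is normal for a fusion this small.

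If the mutant stays diffuse, run an anti-GFP blot. Expect roughly 40 to 45 kDa, whereas a strong band near 27 kDa suggests cleavage or a premature stop. Sequence the prep you transfected to confirm both changes and the reading frame. If it is intact and correct, making each substitution singly should show which one costs you the binding.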